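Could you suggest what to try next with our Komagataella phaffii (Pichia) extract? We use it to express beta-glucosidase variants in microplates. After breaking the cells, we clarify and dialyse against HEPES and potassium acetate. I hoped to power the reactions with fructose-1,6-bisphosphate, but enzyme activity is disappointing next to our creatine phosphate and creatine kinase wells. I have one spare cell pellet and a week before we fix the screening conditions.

Spend that pellet on extract that skips dialysis and gel filtration. Dialysis probably depletes metabolites needed for glycolysis, handicapping fructose bisphosphate while sparing the self-sufficient creatine system. Without it, the sugar phosphate can come out about twofold ahead, though the evidence is sparse.

Dialyse just an aliquot as your reference. Give both preparations each fuel at 20 mM, using 35% extract, a single glucosidase variant and no-template wells. Verify the winner on later batches. Don't count on rescuing your existing extract with NAD and phosphate, and leave NAD out of the undialysed reactions initially, since it can reduce expression.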